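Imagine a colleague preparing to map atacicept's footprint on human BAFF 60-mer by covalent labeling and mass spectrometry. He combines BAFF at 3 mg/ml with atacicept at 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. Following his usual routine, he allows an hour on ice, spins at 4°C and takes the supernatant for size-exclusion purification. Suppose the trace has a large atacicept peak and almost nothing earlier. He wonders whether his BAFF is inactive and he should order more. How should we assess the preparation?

He should retrieve the pellet from the cold spin and dissolve it in the same buffer at room temperature. That is where the complex is expected to be. Concentrated BAFF 60-mer with excess atacicept precipitates heavily on ice, so his trace is what this routine produces with perfectly good protein. The pellet may look like irreversibly crosslinked waste, but it goes back into solution when warmed.

The preparation should proceed as follows.

1. If the pellet has been thrown out, remake the mixture with about 11 mg atacicept per mg BAFF, at the same concentrations and in the same buffer. Leave it on ice for one hour and centrifuge at 4°C.
2. Draw off the supernatant and store it until the complex has been recovered.
3. Add room-temperature HEPES buffer to the pellet and mix gently until it dissolves. From here on the sample stays off ice, because chilling makes it precipitate again.
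4. Separate it at room temperature on a Superdex 200 Increase 10/30, using that buffer at 0.6 ml/min. Take the early peak, before free atacicept.
5. Inspect the peak before labeling it. Aggregates also elute early, and contacts within them could be mistaken for part of the receptor footprint. Dilute a little to 20 µg/ml, apply 2.5 µl to a grid and stain with 2% (w/v) uranyl formate. Against BAFF alone, at about 220 Å, the complex should appear as intact, coated particles of about 340 Å.
6. Measure the protein recovered before deciding how many labeling reactions to set up, as there is no established yield to plan around.

He can then label the purified complex and BAFF alone at room temperature, with matched buffer, BAFF concentration and reaction time. After quenching and digestion, he should map the footprint from the BAFF peptides that carry less label when atacicept is bound.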